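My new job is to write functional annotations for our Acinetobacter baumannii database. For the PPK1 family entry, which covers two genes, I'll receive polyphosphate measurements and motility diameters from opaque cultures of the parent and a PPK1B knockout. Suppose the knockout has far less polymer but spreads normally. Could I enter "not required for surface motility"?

The entry would describe a group, while the evidence would describe one member. A large drop in product makes a knockout feel complete, yet a relative with little output can still govern a trait. Here PPK1A would remain, and my label could steer readers away from the very gene they need.

Disrupting PPK1A can in fact reduce motility and biofilm without appreciably lowering polyphosphate, while disrupting PPK1B lowers it and spares both. Why is unknown, and with mixed reports from other labs I need data from our strain.

I could write only that PPK1B contributes to polyphosphate and is dispensable for motility under these conditions. I'll mark PPK1A untested and request both measurements on its mutant, with complementation for any defect. If that also spreads normally, the family entry waits for a double mutant.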